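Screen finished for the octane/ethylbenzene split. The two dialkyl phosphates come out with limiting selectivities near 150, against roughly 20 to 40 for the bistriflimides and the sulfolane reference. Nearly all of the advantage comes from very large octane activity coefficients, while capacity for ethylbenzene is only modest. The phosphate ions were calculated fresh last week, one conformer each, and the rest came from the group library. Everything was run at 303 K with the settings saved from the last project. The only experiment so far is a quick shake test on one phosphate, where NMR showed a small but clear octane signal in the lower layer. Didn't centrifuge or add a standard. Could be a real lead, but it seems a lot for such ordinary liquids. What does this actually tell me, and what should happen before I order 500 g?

It tells you the phosphates deserve a few grams of testing, but 150 isn't yet a number to buy on. Short-chain phosphates do reject alkanes strongly, but first see whether your saved settings use BP-TZVPD-FINE. In diethyl phosphates, that level can put alkane activity coefficients about tenfold high, enough to explain your whole lead.

- Rerun at BP-SVP-AM1, BP-TZVP and FINE, with ions and solutes generated to match. The cheapest, BP-SVP-AM1, tends to be closest for alkanes in these liquids, though low, and BP-TZVP lower still. This may not hold for yours, so check both solutes against phosphate data in ILThermo and keep the level with the smallest error in ln gamma.
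- Rule out a mismatch with the library, since your winners are also the only ones calculated fresh. Check that the functional, basis set, cavity construction and charge suit the saved parameterisation, and that every ionic liquid uses the same mole fraction convention. Recalculating one library bistriflimide by last week's route is the quickest test. If its selectivity jumps, rerun everything consistently.
- Add several conformers per ion, though I'd expect a smaller effect.

The shake test settles nothing yet. Octane's mole fraction solubility is roughly the reciprocal of its activity coefficient, so even a value of 1000 leaves an NMR-visible 0.1 mol%, and droplets could add more.

Repeat it in duplicate at 303 K with dried liquid and your real feed ratio, centrifuge, and quantify both layers against a standard by NMR or GC. Run sulfolane alongside. Order only if selectivity holds at that loading, capacity per kilogram is competitive and viscosity is workable. Otherwise stay with sulfolane or a bistriflimide, since low capacity usually costs more than extra selectivity saves.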